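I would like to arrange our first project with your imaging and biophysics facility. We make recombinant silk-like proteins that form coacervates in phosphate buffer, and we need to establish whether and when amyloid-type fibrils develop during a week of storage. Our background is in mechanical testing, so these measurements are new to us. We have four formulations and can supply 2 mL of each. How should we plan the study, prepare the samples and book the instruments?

We suggest a two-day pilot followed by a seven-day study, using thioflavin T (ThT), a dye that brightens on binding amyloid, to time the changes. Coacervates and ordinary silk beta-sheets can also brighten it, so we would add electron microscopy (TEM) of fresh and aged samples to see fibrils and infrared spectroscopy (FTIR) to measure beta-sheet formation. Confirming amyloid's cross-beta structure would take X-ray fibre diffraction.

Your 2 mL should be enough. For each formulation, prepare three 50 µL aliquots for each of days 0, 1, 2, 3, 5 and 7 in sealed low-binding tubes. That leaves 1.1 mL for the pilot and structural work. Store them dye-free and undisturbed at your usual temperature, since shear can trigger silk assembly. We would add 20 µM ThT at each sampling and report when the whole-sample signal on the plate reader gets halfway from its starting value to its plateau. The microscope is for documenting droplet shape, since droplets may stay round and look equally bright even while fibrils form.

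Ideally, form the coacervates here on a Monday to capture a true day zero, moving day 5 to Friday if needed. Please bring 10 mL of each buffer and any aged or gelled material for comparison.

For booking, allow about two hours across the plate reader and fluorescence microscope per sampling day, FTIR on days 0 and 7, and half a day of TEM afterwards, since stained grids keep. To get started, send us your preferred dates, protein concentrations, buffer recipes, storage temperature and safety information, and say whether you would like training or staff-run measurements.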